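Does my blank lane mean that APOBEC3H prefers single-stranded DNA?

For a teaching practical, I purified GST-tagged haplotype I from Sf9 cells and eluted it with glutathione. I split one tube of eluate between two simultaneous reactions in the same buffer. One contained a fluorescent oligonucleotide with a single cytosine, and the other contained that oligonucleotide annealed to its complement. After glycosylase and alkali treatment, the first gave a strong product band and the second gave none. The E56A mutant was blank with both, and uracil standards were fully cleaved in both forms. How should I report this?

Report a preference for single-stranded DNA, with no detectable deamination of the duplex under your conditions.

A blank from this fusion sometimes deserves suspicion. GST-tagged haplotype I from insect cells can lose all detectable activity when it is eluted from glutathione resin. An eluate that does nothing to any substrate therefore cannot show that the enzyme is inactive, and the right response is to assay freshly washed beads. However, your single-stranded reaction gave a strong band from the same tube at the same time. Your eluate was active, so loss during elution cannot explain the duplex lane.

You can analyse the gel in the ordinary way.

1. Use a scan in which neither the substrate nor the product bands are saturated.
2. Draw boxes around both band positions in every lane, including the empty product position in the duplex lane.
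3. Subtract local background from each intensity.
4. Calculate the fraction deaminated as product/(product + remaining substrate).
5. Show the controls beside the samples. The blank E56A lanes tie the product to the deaminase active site, and the cleaved standards show that you could detect uracil in either form of DNA.
6. Repeat the paired reactions to estimate variability, adding a sample without glycosylase, which should give no product.
7. State the enzyme amount, DNA concentration, temperature and incubation time. Give the single-stranded result as a fraction, and describe the duplex result as below your detection limit.

Avoid quoting a fold preference from these two lanes. One value is too low to measure, and the other may have reached a plateau if most of the substrate was consumed.

When the class runs the practical, keep the single-stranded reaction beside the duplex every time, since it shows that the day's enzyme is working. For the experiment you describe, there is no need to repeat anything on resin.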